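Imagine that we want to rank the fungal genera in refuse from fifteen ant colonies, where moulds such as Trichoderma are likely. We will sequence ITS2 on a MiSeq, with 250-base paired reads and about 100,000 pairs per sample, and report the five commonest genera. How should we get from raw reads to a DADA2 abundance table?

Depth is the familiar worry, but 100,000 pairs is ample for finding the commonest genera. The subtler issue is that only data meeting a standard will be counted. If some things meet it less often by their nature, a ranking partly measures ease of recovery. Thus a stained bacterial film that clings to its dye can appear no heavier than a control, when only the dye washed out is measured.

Here the uncounted portion consists of pairs that fail filtering or merging. A genus concentrated there would slide down the ranking, promoting others.

In Trichoderma, forward-read quality can give way near base 125, so standard processing can take it from first place to undetected. Sliding-window trimming recovers it. After removing primers and read-through, run Trimmomatic on the pairs with SLIDINGWINDOW:5:20. Only then filter, using truncLen=0, maxEE=c(2,2) and minLen=50, and proceed to error learning, denoising and merging. Compare genus counts with an untrimmed analysis, and use gentler trimming if long amplicons disappear for lack of overlap.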